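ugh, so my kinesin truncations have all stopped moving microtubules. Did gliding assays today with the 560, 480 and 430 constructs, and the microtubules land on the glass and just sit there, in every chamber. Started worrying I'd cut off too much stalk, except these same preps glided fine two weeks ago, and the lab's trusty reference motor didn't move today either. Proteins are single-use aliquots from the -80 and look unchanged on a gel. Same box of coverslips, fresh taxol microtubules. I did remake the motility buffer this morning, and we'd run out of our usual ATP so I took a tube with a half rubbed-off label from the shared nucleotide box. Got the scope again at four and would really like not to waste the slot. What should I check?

My bet is the mystery ATP. Without usable ATP, kinesin grips microtubules and holds them still, and the stalled reference motor points away from your truncations.

- The tube could be ADP, AMP-PNP or degraded ATP. Borrow a proven stock or make 100 mM from powder, adjusted to pH 7, and use it at 1 mM with equimolar magnesium.
- The new buffer could lack magnesium or contain EDTA instead of EGTA. Remake BRB80 (80 mM PIPES, 1 mM MgCl2, 1 mM EGTA, pH 6.8 with KOH), or borrow a working batch.
- Less likely, the oxygen scavenger has acidified the mix. Add glucose oxidase just before imaging and replace the mix hourly.

Before four, prepare both your current buffer and a replacement with trusted ATP, keeping 10 µM taxol in each. Start with the reference motor in your current buffer plus good ATP. If it glides, the tube was the culprit. If not, try the replacement buffer, using a new chamber because AMP-PNP can wash out slowly.

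Thaw your truncations once the reference moves. If neither mix works, borrow a colleague's complete working reagents, including casein and antifade, so you can still collect data.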